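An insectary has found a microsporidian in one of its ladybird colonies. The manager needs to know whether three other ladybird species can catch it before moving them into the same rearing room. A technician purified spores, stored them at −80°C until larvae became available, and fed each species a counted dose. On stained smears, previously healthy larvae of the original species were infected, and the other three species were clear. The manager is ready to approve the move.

Question 1. Do the smears show that the other species cannot be infected?

Answer. They show only that no infection was detected with the stored material. Time at −80°C can abolish a preparation's infectivity for a barely susceptible species even though it still infects the usual host. The control could thus pass while the test misses the very species the manager is worried about. In a shared room, those insects would meet freshly shed spores.

Question 2. How should the test be done?

Answer. Above all, the larvae must be ready first, so that the spores never enter the freezer. Keep the infected colony alive in isolation, and time healthy larvae for purification day. On that day, purify the spores, filter out host material, count them and feed them, holding them only briefly on ice.

Share the preparation among all species at equal doses, including the original host, and give control larvae spore-free food. Use at least two lines per species and add a higher dose. Plan perhaps three rounds with a new preparation for each. If species hatch at different times, purify again and repeat the controls for each group. Examine larvae for developing stages and spores once infection is normally visible in the original host, then recheck negative groups later. Log spore age, storage history, and infected and total counts.

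Question 3. What can the manager then conclude, and could frozen spores ever be used?

Answer. A species infected only by fresh spores is weakly susceptible. If none of n larvae is infected, report no infection detected under those conditions, with a 95% upper limit of roughly 3/n for that inoculum.

This is a precaution drawn from scant evidence in nematodes, and it is unknown whether a larger frozen dose would compensate. The technician can check by testing one batch fresh and after the planned storage, with the same doses and lines. That check should include the least susceptible host that fresh spores infect, which then becomes the sensitivity control. Frozen aliquots can still serve for routine infections of the original host.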